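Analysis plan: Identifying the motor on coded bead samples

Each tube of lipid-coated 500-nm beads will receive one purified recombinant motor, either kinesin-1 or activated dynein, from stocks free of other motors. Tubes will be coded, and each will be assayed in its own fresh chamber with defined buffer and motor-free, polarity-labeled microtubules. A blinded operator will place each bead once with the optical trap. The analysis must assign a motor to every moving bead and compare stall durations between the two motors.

Motor identity will be read directly from the stall direction in that placement. Such a reading fails when beads have access to both motor types, as with rat brain or Dictyostelium releasate, where lipid-coated beads usually pull one way during a placement and many reverse after release and return. Here, each bead meets only one motor type from preparation through recording. No opposing team exists to be out of reach or excluded from the track, so direction identifies the bead's motor.

Traces will be oriented using the polarity label, and stalls will be detected with one plateau criterion fixed in advance. Beads that do not move within the recording window will be counted as nonmotile. For each moving bead, we will calculate the median stall duration, and beads will serve as the units of analysis, grouped by tube.

Plus-directed beads will be assigned to kinesin-1 and minus-directed beads to dynein. We will then open the codes and compare the two sets of per-bead durations from these single placements.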